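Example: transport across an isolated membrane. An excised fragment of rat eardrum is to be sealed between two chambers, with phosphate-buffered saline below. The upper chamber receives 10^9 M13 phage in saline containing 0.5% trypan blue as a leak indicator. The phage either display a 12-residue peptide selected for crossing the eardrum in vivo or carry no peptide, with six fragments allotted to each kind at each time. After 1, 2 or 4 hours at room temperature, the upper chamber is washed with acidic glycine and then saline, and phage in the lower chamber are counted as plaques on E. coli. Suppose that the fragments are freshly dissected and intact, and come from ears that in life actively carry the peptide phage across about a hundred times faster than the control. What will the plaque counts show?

I first need to ask whether the transport survives excision. The eardrum is very thin, so oxygen can reach its cells by diffusion, and fresh tissue should keep working for a few hours in buffered saline. Room temperature will slow an active process, and the lack of glucose may tell by four hours. But to erase a hundredfold advantage, transport would have to fall by about 99%, or the passive background rise enormously. With fresh, intact, well-sealed fragments, I would expect a slowing well short of that.

Then I wonder about the trypan blue. It binds proteins and can harm cells on prolonged exposure, so it might mask the peptide or reduce phage infectivity. However, 0.5% is close to the concentration used for viability staining, living cells largely exclude it, and the eardrum's outer surface is keratinised. Both kinds of phage meet the same dye, so a general loss of infectivity would leave their ratio alone. It would have to block this particular peptide's route almost completely, and nothing here suggests that. Titring both stocks after four hours in dye would be an easy check on infectivity. The acid wash comes after transport and stays in the upper chamber, so it should not affect the phage below.

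I expect clearly more plaques from the peptide phage, probably evident at one hour and increasing through two and four hours, while the control stays low or near the detection limit. The advantage should be roughly one to two orders of magnitude, although it need not match the in vivo figure, and only a small fraction of the input will cross. I would exclude any chamber with blue below as a leak.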